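A cutoff fitted to obvious positives misses the inconspicuous ones, and later work inherits the omission. In mammary cell culture, for example, counting only visible organoids overlooks progenitors that make tiny clones. Repeating the count cannot recover them. They appear only when seemingly empty wells are replated and tested for colony growth.

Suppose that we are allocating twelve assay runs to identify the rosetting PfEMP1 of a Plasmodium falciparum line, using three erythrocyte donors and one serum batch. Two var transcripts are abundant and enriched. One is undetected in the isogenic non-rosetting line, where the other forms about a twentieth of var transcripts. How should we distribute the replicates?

Giving every run to the exclusive variant would repeat one unexamined exclusion twelve times, and replication cannot restore what a cutoff has removed. Zero expression in the control is our visibility threshold, and the shared variant is the well never replated. We could obtain highly reproducible staining of the wrong protein.

Although rarely documented, an exclusive variant can stain almost all mature infected cells as a passenger, probably alongside the adhesin. Include both variants in every run:

1. Prepare both NTS-DBLα proteins, and IgG against each, in the same round.
2. Use six runs, two per donor, for erythrocyte binding at 100 µg/ml, with known binding and non-binding domains.
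3. Use six for rosette disruption at 0.1–100 µg/ml IgG, with an irrelevant IgG, and stain the same cultures.
4. Assign the adhesin where binding, disruption and staining agree.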